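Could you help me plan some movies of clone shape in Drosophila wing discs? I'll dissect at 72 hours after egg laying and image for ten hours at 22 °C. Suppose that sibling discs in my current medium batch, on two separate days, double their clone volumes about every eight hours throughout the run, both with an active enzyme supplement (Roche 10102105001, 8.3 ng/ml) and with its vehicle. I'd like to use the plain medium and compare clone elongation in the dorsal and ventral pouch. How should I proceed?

Go ahead in your plain medium, keeping the dissection and mounting that you already use.

The supplement you mention is adenosine deaminase. Bench experience favours including it when someone is setting up long cultures of young wing discs from scratch, and it is worth testing when growth stalls. In your case, however, siblings grow well with the active enzyme and with vehicle, in the same batch and for the whole ten hours. That makes the enzyme optional, and there is nothing further to test. A doubling time near eight hours is what good growth looks like under these conditions.

Collect stacks with 1 µm steps every 10 minutes, and segment the clones in three dimensions. Measure elongation as the ratio of the long to the short axis in the plane of the epithelium. When you report growth alongside shape, use volume, as these cells are becoming taller and narrower. Then compare dorsal with ventral clones within each disc, and summarise those differences across discs.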